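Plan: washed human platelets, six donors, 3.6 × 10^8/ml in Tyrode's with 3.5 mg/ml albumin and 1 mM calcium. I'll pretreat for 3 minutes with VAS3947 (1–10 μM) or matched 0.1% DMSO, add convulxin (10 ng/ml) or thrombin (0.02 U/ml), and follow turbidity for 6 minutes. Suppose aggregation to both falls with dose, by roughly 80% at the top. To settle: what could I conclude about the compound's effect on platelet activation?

Turbidity reports the end of a chain running from receptor stimulation through integrin αIIbβ3 activation to fibrinogen bridging. Convulxin enters through GPVI and thrombin through protease-activated receptors, so losing both responses argues against blockade of just one receptor. Matched DMSO accounts for the solvent.

One concern is that albumin, at roughly 50 μM, exceeds the compound and could bind or react with it. That would lower the free concentration and weaken inhibition, but could not create an 80% fall. It only makes the measured potency specific to this buffer.

Another is that damaged platelets also aggregate poorly. However, damage would have to disable much of the population within minutes at 10 μM or less, with albumin present. Lysis on that scale is unlikely, and would show as increased light transmission during pretreatment, provided the baseline is not simply reset afterwards.

The more substantial limit concerns mechanism. VAS3947 is used as an NADPH oxidase inhibitor, but it can also alkylate cysteine thiols, on which platelet signalling and integrin function depend. Such activity is plausible at these concentrations. It would undermine a claim that NADPH oxidase is required, although the inhibition would still be a real effect of the compound.

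The supported conclusion is that VAS3947 inhibits washed human platelet aggregation to both agonists in a concentration-dependent manner, by about 80% at a nominal 10 μM. The likeliest reading is interference with a shared activation step or with the secretion and thromboxane feedback that amplifies low agonist doses. The result does not identify the target or show that every activation response falls. PAC-1 binding and P-selectin exposure would establish whether the effect extends to integrin activation and granule release.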